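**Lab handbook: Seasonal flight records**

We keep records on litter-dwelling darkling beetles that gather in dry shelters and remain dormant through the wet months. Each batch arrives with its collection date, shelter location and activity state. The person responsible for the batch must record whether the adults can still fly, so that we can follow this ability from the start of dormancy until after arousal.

1. **Test on a wet earthen tile standing half covered in a tray of water.** These beetles flee wetness even while dormant, whereas tossing can leave capable fliers unresponsive and make a whole batch seem flightless.
2. **Keep the tile away from the tray walls.** Flight must be the only way to avoid the water.
3. **Place about 20 beetles on top, chosen at random.** Picking lively ones biases the count.
4. **Record takeoffs, stayers and water entries separately.** Takeoff proves ability, but staying does not prove its loss.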